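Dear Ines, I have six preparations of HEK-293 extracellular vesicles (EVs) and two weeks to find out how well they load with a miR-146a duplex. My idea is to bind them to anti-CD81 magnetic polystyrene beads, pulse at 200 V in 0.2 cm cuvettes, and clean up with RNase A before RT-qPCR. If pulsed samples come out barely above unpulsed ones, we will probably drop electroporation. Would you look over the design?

Your design could make you drop a method that works. Those beads adsorb mimic without any pulse, and some stays through washing and RNase. This raises the unpulsed reading and compresses your ratio, and more enzyme does little about it.

The main change is to block before adding miR-146a. Give the EV-beads 5 minutes at room temperature in electroporation buffer containing 25 µg/mL poly(A) carrier RNA. Add duplex to 10 ng/µL, split each preparation, and pulse one half. Move both halves into 5 mM EDTA on ice for 45 minutes. Collect the beads on a magnet, wash once with 200 µg/mL RNase A in TE, and rotate in a fresh portion for 20 minutes at room temperature.

Blocking removes only part of the background, and you have time to reduce it further. Freeze everything in the RNase solution at −20 °C for three days. This lowers unpulsed signal more than pulsed signal, though you should expect to lose about half your U6.

Normalize miR-146a to U6, and base your decision on the six pulsed-to-unpulsed ratios from these blocked, digested and frozen pairs.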